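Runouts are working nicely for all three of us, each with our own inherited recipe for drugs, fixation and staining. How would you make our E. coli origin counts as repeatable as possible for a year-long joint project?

I'd agree on one written protocol, share the stocks, and put the same reference cells in every run. All three recipes can give sharp peaks yet different counts, because they may stop initiation and division at different speeds. In particular, chloramphenicol can let initiation continue for longer than rifampicin does, inflating the count. This may not hold everywhere, so if anyone uses it, compare both drugs on a split culture, each with cephalexin, and treat their old counts as upper bounds meanwhile.

For the common protocol, start from shared freezer stocks, dilute overnights at least 1,000-fold, and sample at an OD600 of 0.1 to 0.2. Pipette straight into warm tubes containing rifampicin and cephalexin (150 and 10 µg/mL final), then shake for four hours at 37 °C. Wash in cold TE, fix in 70% ethanol and store at 4 °C. Wash again and stain about 10 million cells per mL with 1 µM SYTOX Green for 30 minutes after RNase A treatment. Hoechst 33258 at 1.5 µg/mL is a good alternative if you have a UV laser, and needs no RNase. Keep cell density constant, since it shifts peak positions.

Buy a year's supply of medium and dye from single lots, freeze rifampicin in dark, single-use aliquots, and make cephalexin fresh. Specify the flask, volume and shaking speed too, because growth differences change the real origin number.

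Fix and aliquot two large reference batches: slow-growing cells with one and two chromosomes, and a typical runout. Stain both each session, and overlap old and new batches when replacing them. Collect 30,000 cells at low flow, analyse with a shared template, and report peak fractions, mean origins per cell and doubling time for three cultures grown on separate days.

Before starting, split one culture and have everyone process it with both their old recipe and the shared one, on three days. That reveals operator differences and links your older data to the new. Aim for means within about 5%, and if you miss, swap fixed samples to see whether the difference arises before or after fixation. Repeat the shared comparison quarterly, and spread conditions across people so that operator differences cannot pass for biology.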